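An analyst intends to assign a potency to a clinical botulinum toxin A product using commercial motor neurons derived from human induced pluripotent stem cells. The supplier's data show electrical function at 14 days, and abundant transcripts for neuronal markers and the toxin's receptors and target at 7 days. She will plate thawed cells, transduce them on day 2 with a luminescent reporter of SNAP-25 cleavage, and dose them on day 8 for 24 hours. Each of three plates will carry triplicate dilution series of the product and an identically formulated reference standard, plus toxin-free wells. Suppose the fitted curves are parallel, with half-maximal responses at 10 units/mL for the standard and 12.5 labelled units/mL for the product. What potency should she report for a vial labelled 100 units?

I notice first that she doses on day 8, while electrical function is documented only at day 14, and transcripts at day 7 don't prove that the proteins are working. Could immature neurons distort the potency? They might take up toxin less efficiently, shifting both half-maximal concentrations upwards. But the assay needs binding, entry and SNAP-25 cleavage, which don't require mature firing, and the dose responses show that those steps are occurring. To bias the ratio, immaturity would have to affect the product differently from the standard. Both contain the same toxin type and meet the same cells on the same plates for the same time, so I expect that effect to cancel, along with transduction efficiency and reporter sensitivity.

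What else differs between the two preparations? Excipients would be my usual suspect, since albumin, salts or sugars can alter adsorption and uptake. Here the formulations are identical. At the midpoints, the product wells would contain about a quarter more formulation if the labelled strengths match, but that small difference would have to change sensitivity by roughly 25% to explain the gap. That seems unlikely, and a marked excipient effect increasing along the dilution series would tend to disturb the parallelism she observes.

So I can treat the product as a dilution of the standard. It takes 12.5 labelled units to do what 10 reference units do, which makes the product the weaker of the two, with a relative potency of 10/12.5, or 0.80. She should report 80 units per vial, or 80% of the labelled potency, relative to the reference standard, with the confidence interval from her three plates.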